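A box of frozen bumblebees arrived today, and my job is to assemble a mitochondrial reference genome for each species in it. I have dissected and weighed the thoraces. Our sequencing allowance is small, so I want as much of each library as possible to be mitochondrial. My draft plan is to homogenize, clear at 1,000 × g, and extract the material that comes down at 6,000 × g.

I might be keeping the wrong fraction. In moth thorax, enough nuclear DNA escapes clearing that the 6,000 × g pellet offers no enrichment. Bees may differ, so I need to check.

I will divide cleared homogenate among 2,000, 4,000, 6,000 and 8,000 × g spins, then pellet each supernatant at 13,000 × g, always for 10 minutes at 4 °C. Using qPCR, I will compare mitochondrial-to-nuclear ratios in both pellets against unspun homogenate. The force giving the richest final pellet with sufficient library DNA becomes my routine middle spin.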